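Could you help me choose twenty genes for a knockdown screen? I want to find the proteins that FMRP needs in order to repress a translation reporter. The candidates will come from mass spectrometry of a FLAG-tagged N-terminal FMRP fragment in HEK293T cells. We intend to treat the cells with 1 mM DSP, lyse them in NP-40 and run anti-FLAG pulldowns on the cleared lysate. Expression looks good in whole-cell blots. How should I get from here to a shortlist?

Your shortlist depends on what survives the clearing spin, so change the DSP dose first. At 1 mM, expect most of this bait to pellet, probably because it gets tied into large RNA-protein networks. You would be choosing genes from the small remainder. Plan on about 10 µM, a hundredfold less, and confirm it as follows.

1. Set up matched dishes for 0, 0.5, 1, 5, 10, 25, 50 and 100 µM. Keep the low end, since halving 1 mM a few times never reaches the likely window of 1–10 µM.
2. Make fresh 10 mM DSP (4.04 mg/mL) in dry DMSO and prepare a 100× stock for each dose.
3. Treat washed cells in PBS for 30 minutes at room temperature, then quench for 15 minutes with 20 mM Tris, pH 7.5.
4. Lyse in 25 mM Tris, pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol. Spin and save both fractions.
5. Run equal cell equivalents on a reducing gel, and blot for FLAG and for endogenous FMRP, a known partner.
6. Plot pellet signal divided by supernatant signal for each protein. Take the highest dose before either ratio climbs clearly above its untreated value. Go lower if 0.5 µM already raises it.
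7. Look for larger species on a non-reducing gel and compare partner recovery with and without DSP. The low dose rests on limited evidence, and its benefit over no crosslinker is unproven.

Then scale up with the same cell density and reagent per cell, and confirm bait enrichment. Submit at least three replicates alongside identically crosslinked cells lacking the fragment. Rank proteins by reproducible enrichment over that control and draw your twenty from the top, bearing in mind that some will be associated indirectly or through RNA.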